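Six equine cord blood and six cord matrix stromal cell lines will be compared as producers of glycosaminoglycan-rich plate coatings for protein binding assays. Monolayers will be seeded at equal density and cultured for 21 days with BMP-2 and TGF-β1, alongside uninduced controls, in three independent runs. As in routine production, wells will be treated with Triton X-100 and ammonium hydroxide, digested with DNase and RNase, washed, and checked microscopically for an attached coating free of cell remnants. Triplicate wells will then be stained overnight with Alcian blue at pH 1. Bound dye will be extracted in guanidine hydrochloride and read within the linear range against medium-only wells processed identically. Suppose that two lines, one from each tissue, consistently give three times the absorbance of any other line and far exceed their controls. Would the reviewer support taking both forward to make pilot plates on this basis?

What the plates need is material that stays attached after the cells are removed, and that is what has been stained. Triton and ammonium hydroxide may strip some proteoglycan, perhaps more from one line than another. That would trouble me in a comparison of total synthesis, but the same losses will occur in production, so they properly belong in this ranking.

Could something other than glycosaminoglycan be holding the dye? Alcian blue is cationic, and nucleic acids released by lysis are an obvious candidate. Here they have been digested and washed away, and the coatings checked for remnants. At pH 1, carboxyl groups are largely uncharged, so binding strongly favours sulfated material. Dye retained by plastic, medium components or processing reagents alone is covered by the identically treated blanks. With readings in the linear range, a threefold lead across three independent runs, and much lower uninduced controls, I find a staining artefact unlikely.

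The two lines might simply have grown to greater numbers over 21 days. I would need to know that to claim higher output per cell, but a manufacturer seeding at a fixed density wants yield per well. Nor does it matter that the winners come from different tissues, since the choice is between individual lines.

Sulfated matrix can retain proteins used in making it, including BMP-2, which binds heparin-like chains, and basic nucleases such as RNase A. These could occupy some sites wanted in a later binding assay. They would tend, if anything, to compete with the dye, so they do not explain the high absorbance. Their effect on performance, like that of sulfation pattern, is something pilot plates exist to reveal, and it gives me a reason to keep two candidates.

I would support taking both lines forward on this evidence. I am confident that they leave the most sulfated glycosaminoglycan under this process, while how well their coatings bind the intended proteins remains open until the pilot.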